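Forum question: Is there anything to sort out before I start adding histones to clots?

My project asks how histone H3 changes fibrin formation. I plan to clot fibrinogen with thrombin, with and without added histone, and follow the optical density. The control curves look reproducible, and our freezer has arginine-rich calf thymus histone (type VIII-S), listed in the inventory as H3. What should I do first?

Best answer: Get recombinant or individually purified H3. Your freezer stock is probably mostly H4 and H2 variants, with only minor H3, so its effects cannot be assigned to H3.

Keep that powder for questions about core histones together, dosing in mg/L and reporting "mixed core histones" with the lot number. Evidence for its composition is limited to one laboratory, so check each lot by LC-MS/MS plus a gel or immunoblot against purified standards. Clot turbidity and fiber thickness respond too inconsistently to tell you what a bottle contains.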